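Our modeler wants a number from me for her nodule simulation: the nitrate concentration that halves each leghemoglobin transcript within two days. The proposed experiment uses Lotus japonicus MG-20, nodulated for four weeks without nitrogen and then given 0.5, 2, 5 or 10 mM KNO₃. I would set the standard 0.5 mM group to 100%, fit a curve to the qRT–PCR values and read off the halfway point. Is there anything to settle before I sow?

I have to settle what the transcript is being halved from. She needs half of the level without nitrate, and this series never measures that level. Although 0.5 mM permits nodulation, two days of it can lower these transcripts by about a third to two-thirds, according to the gene. My supposed 100% point could therefore already be past halfway. I would hand her too high a concentration, and her simulated nodules would be too insensitive. Curve fitting cannot reliably supply the missing starting value.

I'll add a 0 mM group, plus a couple of doses below 0.5 mM to help bracket the answer, and 10 mM KCl to check salt effects. Everything gets harvested on one day. For each gene, I'll normalize to the geometric mean of two stable references, divide by the 0 mM mean, and find where the curve crosses one-half.

These numbers won't establish anything about protein, fixation or continuous feeding. I'll sow the extra groups and give her two-day transcript values anchored at zero nitrate.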